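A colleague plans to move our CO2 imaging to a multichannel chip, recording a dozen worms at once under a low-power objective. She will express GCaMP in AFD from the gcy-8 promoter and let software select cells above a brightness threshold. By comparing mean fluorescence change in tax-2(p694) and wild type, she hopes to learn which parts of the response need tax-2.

Most people would start with p694 alone, but in YC3.60 recordings its late rise grows, whereas that of the null, ot25, disappears. Check for the same disagreement on the chip by adding ot25 and scoring dip, rise and removal spike separately.

Because gcy-8 expression needs tax-2, the threshold may reject nulls, so select their cells manually and confirm genotypes. In the same sessions, record wild type dimmed to the null's signal at the same exposure. Revise the plan accordingly, and call a phase absent only if that control shows it.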